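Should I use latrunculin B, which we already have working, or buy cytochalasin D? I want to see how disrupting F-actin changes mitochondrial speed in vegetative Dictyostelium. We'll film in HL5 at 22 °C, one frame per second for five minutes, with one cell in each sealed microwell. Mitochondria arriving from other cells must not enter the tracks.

Best answer: You are relying on an actin drug in an experiment that also requires cells to be unconnected, and disrupting a scaffold doesn't always abolish the links associated with it. In ordinary Dictyostelium cultures, 10 µM latrunculin B produces about 25 times more nanotubes, possibly supported by microtubules, and some contain mitochondria. That is why people needing tube-free cultures should choose 50 µM cytochalasin D.

For a tube to deliver anything, however, there must be a second cell within reach. Each of yours is sealed in alone, so every mitochondrion you track belongs to that cell, whatever protrusions it makes. Changing drugs would buy you nothing on this score. Use your latrunculin B at its working dose, keep it present while filming, and compare speeds with a DMSO-matched vehicle group.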